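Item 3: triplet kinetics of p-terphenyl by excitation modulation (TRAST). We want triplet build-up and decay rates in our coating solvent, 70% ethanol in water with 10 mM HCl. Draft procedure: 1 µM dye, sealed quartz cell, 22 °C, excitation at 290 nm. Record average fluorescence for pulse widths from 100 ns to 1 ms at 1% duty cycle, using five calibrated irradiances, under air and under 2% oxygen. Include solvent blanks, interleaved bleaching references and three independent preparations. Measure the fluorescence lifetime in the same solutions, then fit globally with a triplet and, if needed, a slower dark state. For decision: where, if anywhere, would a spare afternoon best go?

The triplet decay rate here will largely reflect dissolved oxygen, whose solubility and mobility differ between water, ethanol and their mixtures. That would matter if you were borrowing rates from another solvent, but you are measuring in the one you care about, under two stated atmospheres. Likewise, any effect of acid or chloride belongs in the answer, and measuring the fluorescence lifetime in the same solutions captures singlet quenching.

Could the dye be present in more than one form? Terphenyl has no group that 10 mM HCl would protonate, and although it dissolves poorly in water, aggregation is unlikely at 1 µM in 70% ethanol. Sealing the cell keeps evaporation from shifting that composition.

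Nor does all lost fluorescence have to be triplet. Excitation at 290 nm could produce radical ions or permanent photoproducts. However, four decades of pulse width, five irradiances and a roughly tenfold oxygen change give good leverage for separating a triplet from a slower state, which your fit already allows. The interleaved references track bleaching, and the blanks cover ultraviolet background.

The fixed duty cycle does give different pulses different recovery times, with only about 10 µs following the shortest. Under 2% oxygen, that could be comparable to the triplet lifetime. Those pulses also generate the least triplet, though, and the gap reaches about 100 µs by a pulse width of 1 µs. Any carryover should be modest, confined to the shortest widths and calculable from the known timing. Molecules at the beam's edge also see less light than those at its centre, which affects the build-up rate, but calibrating irradiance already entails knowing the beam profile, and averaging over it is ordinary TRAST analysis. Neither point calls for more bench work.

With three independent preparations also showing how reproducible the solutions and gas equilibration are, I see no extra measurement likely to change the rates or their interpretation. Run the procedure as drafted and leave the afternoon free.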